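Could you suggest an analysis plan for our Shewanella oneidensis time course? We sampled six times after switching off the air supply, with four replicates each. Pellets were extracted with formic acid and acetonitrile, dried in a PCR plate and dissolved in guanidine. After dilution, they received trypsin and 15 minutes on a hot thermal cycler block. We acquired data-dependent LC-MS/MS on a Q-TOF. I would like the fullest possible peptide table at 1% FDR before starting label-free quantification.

Your most consequential choice is likely to be the missed-cleavage limit, and I would start it at five. A short, hot incubation in guanidine can leave mostly partial digestion products, whichever instrument measures them afterward. At the standard setting of two, the engine never considers many of the correct sequences. Its digestion statistics cannot warn you, because they describe only the peptides it was permitted to find.

1. Examine the raw precursors. Convert every fragmented ion, including those without a match, to neutral mass with M = z × (m/z − 1.0073), and draw a histogram. Well-digested material falls largely under 3,000 Da, so a heavy upper tail points to partial cleavage. Do not take comfort from an average charge of about 3+.

2. Make room for large peptides. Alongside five missed cleavages, permit about 6,000 Da and set length and charge limits wide enough for the ions you observed.

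3. Choose representative files from across the time course and search them with allowances of two, three, four and five. Keep 1% FDR and all other parameters identical. Add higher allowances if identifications have not flattened, then process all 24 samples at the lowest value near the plateau.

4. Validate what you gained. The additional sequences should carry the extra internal cleavage sites and be well separated from decoy scores. Check a handful of large precursors by eye to see that their isotope spacing agrees with the assigned charge.

5. If the improvement is substantial, revisit the preparation before your next experiment. You could try 60 minutes at 50°C, though that remedy is unproven.

Plan on roughly double to triple the peptide count, without assuming a similar rise in quantified proteins. That range is not established for your heating block, instrument or software, so let step 3 supply your own figure.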